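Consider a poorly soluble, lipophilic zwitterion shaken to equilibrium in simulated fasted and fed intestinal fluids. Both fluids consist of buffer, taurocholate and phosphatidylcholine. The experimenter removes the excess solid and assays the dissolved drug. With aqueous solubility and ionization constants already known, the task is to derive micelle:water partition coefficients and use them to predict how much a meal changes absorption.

Neither fluid contains fatty acid. Each species dissolves in water and partitions in proportion to bile salt molarity B, so summing neutral and ionized contributions gives S = S0(1 + Kn·B/55.6) + Si(1 + Ki·B/55.6), where S0 and Si are aqueous solubilities. Composition appears nowhere, so the coefficients Kn and Ki absorb it.

Oleic acid can halve fasted solubility and shift fed solubility either way with pH. Omitting it can therefore inflate predicted fasted exposure. Because evidence is limited, measure both fluids with and without oleic acid and cholesterol, fit each pair separately, and compare predictions with fasted exposure.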